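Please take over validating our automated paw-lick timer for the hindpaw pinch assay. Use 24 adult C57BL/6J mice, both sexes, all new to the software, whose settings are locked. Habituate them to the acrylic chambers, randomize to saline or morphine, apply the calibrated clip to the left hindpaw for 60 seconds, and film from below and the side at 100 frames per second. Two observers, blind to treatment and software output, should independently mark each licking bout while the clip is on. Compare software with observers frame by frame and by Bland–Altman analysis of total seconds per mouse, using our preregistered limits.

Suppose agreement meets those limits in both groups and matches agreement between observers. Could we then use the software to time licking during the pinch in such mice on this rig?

The clip does more than pinch, because it also hides part of the paw and gives the mouse something to bite. Software could mistake that biting for licking. However, your observers score the same footage with the clip in place, and two camera angles help them separate the behaviours. Systematic confusion by the software should therefore appear as disagreement. The same applies to reflections, fogging or urine on the acrylic, all of which are part of the rig being tested.

Morphine likewise does more than reduce licking. In this strain it can cause running, circling and a raised, stiff tail, any of which might upset tracking. Requiring agreement within each group tests that directly. Morphine could also make agreement look easy by pushing licking towards zero, but the saline group must pass separately, and the treated mice still show whether the software invents bouts during movement.

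Matching totals could conceal missed bouts that cancel false ones, while frame agreement could be flattered by long stretches without licking. Your two analyses cover each other here, since one checks timing and the other checks the seconds you will actually report, with agreement between observers as the benchmark. Filming at 100 frames per second gives roughly ten frames per lick cycle, which is ample for finding bout boundaries.

The remaining concern would be circular validation, but the settings are locked, the mice are new to the software, and the observers cannot see its output. Whether reduced licking reflects analgesia or competing locomotion is a separate biological question that does not affect whether the timer measures licking accurately.

If the results come out as you describe, then yes, I would use the software to time licking during the pinch in adult C57BL/6J mice on this rig. I am confident that the risk of meaningful timing error is low for that use, and I would run the validation as planned.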